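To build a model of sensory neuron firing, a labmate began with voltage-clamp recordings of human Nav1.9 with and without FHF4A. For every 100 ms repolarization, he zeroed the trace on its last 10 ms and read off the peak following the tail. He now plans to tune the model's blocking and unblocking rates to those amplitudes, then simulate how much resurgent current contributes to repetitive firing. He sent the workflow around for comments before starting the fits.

The zeroing must change first, or the model will inherit too little resurgence. Nav1.9's resurgent peak comes roughly 2 ms into repolarization. The final 10 ms contain a different, FHF-independent current, probably window current, which largely grows afterward. Subtracting it lowers each amplitude by that growth.

He should return to traces corrected only for leak, find the inward maximum between the decay of the FHF-free tails and the onset of the slow current, and normalize to peak transient current. Simulated traces need that same measurement interval, with late current fitted as a separate, nonresurgent target.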